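How much can one test condition tell you? A drug embedded in an acid-resistant polymer can release well in standard simulated intestinal fluid, yet poorly at the lower pH of a fed monkey's gut. The polymer barely dissolves there, probably giving the drug time to crystallize.

Or take sensors that detect a DNA strand refolding around its target. A strand can bind yet give no signal at the screening temperature, probably because temperature changes its starting shape. In both cases, the verdict depends on how well the default suits the candidate.

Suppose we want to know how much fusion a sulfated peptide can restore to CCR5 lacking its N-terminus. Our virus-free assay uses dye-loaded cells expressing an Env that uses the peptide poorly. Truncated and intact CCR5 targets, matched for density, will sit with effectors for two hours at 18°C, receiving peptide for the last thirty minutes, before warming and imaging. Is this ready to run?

Two different receptors are getting one schedule, and whichever it suits less will look worse than it can be. The receptors correspond to our formulations or strands, and the cold hold to the test condition. Since 18°C suits intact CCR5, expect to underestimate rescue, perhaps severalfold. Unlike the drug developer, who must reproduce the gut, we want capacity, so we may choose favourable conditions.

The analogy cannot tell you which. The slow step appears to be engagement of truncated CCR5, which needs bound peptide, so late addition wastes most of the hold. That timing evidence comes from one Env. Add 200 μM peptide as you mix the cells, and hold for two hours at the warmest temperature that prevents fusion, about 27°C. Keep 18°C for the intact reference. Then give both two hours at 37°C, leaving the peptide in.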